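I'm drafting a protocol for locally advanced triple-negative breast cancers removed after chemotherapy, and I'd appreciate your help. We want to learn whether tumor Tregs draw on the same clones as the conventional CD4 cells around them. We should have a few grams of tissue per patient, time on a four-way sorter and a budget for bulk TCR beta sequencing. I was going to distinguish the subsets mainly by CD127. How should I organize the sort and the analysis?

Plan for three populations, because CD127 alone will not reliably identify conventional cells in this tissue. CD25+CD127+ cells in breast tumors can cluster with activated Tregs by gene expression and share clones with both Tregs and Tconv. Putting them in the conventional tube can raise the overlap, and bulk sequencing won't let you pull them back out.

At the sorter, gate live CD3+CD4+ singlets and collect CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells. Make a separate library from each. If a specimen yields few cells, index-sort all of its CD4+ cells instead, and read each cell's transcriptome and TCR.

Reserve some of each digest for a stain combining CD4, CD25 and CD127 with FOXP3, CCR8 and CTLA4. Compare the double-positive gate with the other two from that same tumor. If it matches the Tregs, describe it as Treg-like. If it shows two peaks, suspect a mixture.

For the analysis, use Morisita–Horn overlap, 2Σ(pq)/(Σp² + Σq²), where p and q are each clonotype's frequencies in Tregs and Tconv. Calculate it first with only CD25− cells as Tconv. Then pool in the double-positive repertoire, weighting the two fractions by their cell numbers in the digest, and recalculate. Compare the values patient by patient. A clear rise or fall means that your result depends on the gate. Substantial overlap may well remain with the cells separated.

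When writing up, avoid taking resemblance as proof of lineage or suppression, since activated Tconv can express FOXP3 for a time. Conversion from Tconv is one possibility, and established Tregs with some CD127 are another. Even if conversion is right, you need the separate tube to see which cells carry the shared clones.

Report all three populations and both overlap values, and treat double positives as conventional only in tumors where they match the CD25− cells.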